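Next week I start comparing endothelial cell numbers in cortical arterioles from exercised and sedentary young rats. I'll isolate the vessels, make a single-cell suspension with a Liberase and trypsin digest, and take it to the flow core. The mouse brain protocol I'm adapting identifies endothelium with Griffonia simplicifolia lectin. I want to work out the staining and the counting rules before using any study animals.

I can't carry the mouse interpretation across. In cortical arteriole digests from young male Sprague-Dawley rats, made with Liberase TM and trypsin and stained in EDTA buffer, the lectin labels smooth muscle and leaves CD31-positive endothelium unstained. I could end up comparing muscle between my groups. Results aren't consistent from lab to lab, so I'll begin with a pilot on my own preparation.

First, I'll set aside cells for single-stain controls and one combined stain. The combined aliquot goes into 500 µL of PBS containing 0.5% BSA and 2 mM EDTA, with 5 µL of lectin-FITC (Sigma L2895), for 15 minutes at 4 °C. After washing, I'll add anti-CD31-PE at 10% v/v in 200 µL for another 15 minutes at 4 °C and wash again. I also need anti-CD11b in a separate colour and a viability dye.

Next, I'll gate live single cells, exclude CD11b-positive microglia and macrophages, and plot lectin against CD31. The lectin may pick up slightly more than half the live cells, but abundance won't tell me what they are.

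If the two stains mark separate populations, the lectin-positive cells are probably smooth muscle. I'll call them presumptive until I have stained for smooth muscle actin or run qRT-PCR for Acta2 and Myh11 on sorted cells.

If many cells carry both stains, the lectin binds my endothelium and can't identify muscle by itself. It would be a valid endothelial marker for me only if it also spared the other cells. If nothing takes up lectin, I can't conclude anything until the reagent and buffer work on a positive control.

Finally, I'll fix the protocol and repeat this pilot whenever the enzymes, buffer or lectin product change. For the exercise comparison, I'll count live, single, CD31-positive, CD11b-negative cells.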